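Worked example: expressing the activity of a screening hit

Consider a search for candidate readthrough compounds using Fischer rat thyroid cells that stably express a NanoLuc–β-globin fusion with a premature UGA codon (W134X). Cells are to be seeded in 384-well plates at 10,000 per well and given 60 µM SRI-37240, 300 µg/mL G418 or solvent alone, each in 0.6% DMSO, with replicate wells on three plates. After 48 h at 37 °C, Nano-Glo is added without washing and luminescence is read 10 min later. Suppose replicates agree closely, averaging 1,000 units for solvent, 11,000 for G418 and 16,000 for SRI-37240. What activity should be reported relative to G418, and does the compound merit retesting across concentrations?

Let's follow the cells. For 48 hours they grow in the same DMSO concentration and translate the reporter, with most ribosomes stopping at the UGA and a few continuing to make active NanoLuc. Nano-Glo then lyses them, so ten minutes later we are measuring accumulated enzyme, with the compound still present.

Could SRI-37240 brighten the wells by increasing expression, stabilising the enzyme or stimulating catalysis? Those effects could amplify basal readthrough, but they would need to total sixteenfold to explain the signal. NanoLuc is already stable and efficient, so that much stabilisation or activation is unlikely. Increased transcript abundance could contribute, which is a question for follow-up and no reason to discard a primary hit.

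Two days in either compound could also slow growth or translation. Toxicity from SRI-37240 would tend to understate its activity, while toxicity from G418 would lower our benchmark. That limits claims about readthrough per ribosome, but even a twofold loss of G418-treated cells would leave the candidate comparable to the control.

We subtract the solvent signal and get (16,000 − 1,000)/(11,000 − 1,000) × 100 = 150%. We should report 150% of the response to 300 µg/mL G418, at 60 µM compound, or sixteenfold over solvent. It clearly merits retesting across concentrations, where a viability measurement and a reporter lacking the premature stop can establish its specificity.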